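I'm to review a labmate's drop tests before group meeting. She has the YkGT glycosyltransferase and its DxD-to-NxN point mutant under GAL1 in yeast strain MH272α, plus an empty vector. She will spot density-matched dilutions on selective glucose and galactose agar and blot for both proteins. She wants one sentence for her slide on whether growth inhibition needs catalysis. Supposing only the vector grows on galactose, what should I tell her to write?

First I need to compare wild type with mutant on her glucose plate. In this strain, GAL1-driven YkGT reduces growth even without induction, while NxN grows. Galactose stops both, so that plate alone would make catalysis look irrelevant. I mustn't dismiss a thin wild-type row on glucose as bad pipetting, since her matched densities take care of loading. If wild type lags there, the mutant and vector grow, and a blot after brief induction shows similar protein levels, I'll tell her to write that inhibition on glucose depends on catalysis.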